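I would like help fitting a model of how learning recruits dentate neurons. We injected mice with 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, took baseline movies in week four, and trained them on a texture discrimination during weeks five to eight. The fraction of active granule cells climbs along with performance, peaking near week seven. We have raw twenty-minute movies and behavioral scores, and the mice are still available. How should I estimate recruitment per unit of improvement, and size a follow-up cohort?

Before fitting that slope, establish whether learning caused the climb. GCaMP6s expressed this strongly can raise granule cell excitability and cause generalized seizures, typically six to eight weeks after injection. Your training overlaps that period, so regressing activity on performance could give a convincing slope with no learning effect behind it.

Begin with the raw movies. Plot whole-field fluorescence and look for very large events with a gradual build-up, steep rise, prolonged plateau and decline. Report affected mice and analyze them separately. Removing only those frames leaves the altered circuit in your data. Twenty-minute movies cannot clear the other mice, and neither can normal EEG now, because seizures mostly subside. Tell your veterinary staff about the risk.

Then build the follow-up in this order.

1. Replace GCaMP6s with GCaMP6f. It misses more small events but is far less likely to cause seizures. Swapping the promoter alone is not a dependable fix.
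2. Run dilutions for the entire schedule with the implant present, and adopt the lowest dose that yields usable traces. This matters even more if you must retain GCaMP6s.
3. Give pilots and GFP controls weekly EEG, EMG and video sessions lasting 24–48 hours, starting early because implants may hasten onset. Extract 19–23 Hz power from 5-second windows every 2 seconds, flag excursions over 2–3 standard deviations, and verify each on the raw traces.
4. Include untrained mice with the same virus, implant and imaging dates, and screen both groups' fluorescence as above.
5. Fit active fraction against group, week since injection and their interaction, with a random effect for mouse. The interaction estimates recruitment beyond the shared time course. Relate that excess to improvement, and size the cohort from between-mouse variability in the new preparation.

The seizure evidence is limited, and effects on learning itself are untested. Your result may be real, but these data alone cannot show that.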